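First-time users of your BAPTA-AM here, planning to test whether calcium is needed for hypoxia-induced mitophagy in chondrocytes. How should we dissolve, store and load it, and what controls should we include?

Start with 5 µM for 30 minutes, and pilot 1 to 10 µM to find the lowest dose that suppresses calcium signals without harming your chondrocytes or slowing general autophagy. Even 10 µM can stall autophagy in some cells, mimicking a mitophagy-specific need for calcium.

1. Dissolve at 10 mM in anhydrous DMSO (1 mg in 131 µL). Store single-use aliquots at −20 °C, desiccated and dark, and warm before opening because moisture hydrolyses the ester.
2. Dilute just before use into serum-free medium with 0.02% Pluronic F-127, since serum esterases cleave it prematurely.
3. Load at 37 °C, wash twice and allow 20 to 30 minutes for de-esterification. Begin hypoxia with pre-equilibrated medium.

Include these controls:

1. Run BAPTA-AM and matched DMSO/Pluronic in both normoxia and hypoxia, checking viability at the endpoint.
2. Confirm buffering using Fluo-4 and an ATP challenge, both after loading and at the endpoint. Chelation can fade overnight, so favour your earliest responsive time point.
3. Add 100 nM bafilomycin A1 to parallel wells for the final 2 to 4 hours to assess flux (LC3-II with bafilomycin minus LC3-II without). Chondrocytes may have their own threshold, so test each dose in normoxia and hypoxia and choose one with flux close to vehicle. Deferiprone (1 mM, 24 hours) is a useful positive control for mitophagy.
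4. Check HIF-1α and BNIP3, lysing quickly, to see whether chelation alters the hypoxic response itself.
5. Include a low-affinity BAPTA analogue if possible, and TPEN to test for zinc involvement, because BAPTA has calcium-independent effects.

Measure mitophagy with mt-Keima or mito-QC if available, since LC3 alone reports general autophagy.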